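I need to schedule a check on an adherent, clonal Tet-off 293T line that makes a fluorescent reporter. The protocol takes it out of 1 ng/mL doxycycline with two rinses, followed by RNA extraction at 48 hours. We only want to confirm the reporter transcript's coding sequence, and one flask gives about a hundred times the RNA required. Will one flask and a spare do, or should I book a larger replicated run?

Rinsing a loosely attached layer makes me pause, because flowing liquid can carry off an unpredictable share of it. When Tet-off 293T producers are harvested for a week, washing tends to reduce and scatter the totals, probably by disturbing the cells, and simply changing the medium is the better induction.

For that to mislead me, though, my answer would have to depend on how many cells remain or how much they make. I am reading a sequence from a clone. Some cells may well wash away, but those left carry the same construct, and even losing half would leave far more RNA than I need.

I will book one flask and the spare, rinse as written, extract at 48 hours, and send the amplified cDNA for sequencing.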